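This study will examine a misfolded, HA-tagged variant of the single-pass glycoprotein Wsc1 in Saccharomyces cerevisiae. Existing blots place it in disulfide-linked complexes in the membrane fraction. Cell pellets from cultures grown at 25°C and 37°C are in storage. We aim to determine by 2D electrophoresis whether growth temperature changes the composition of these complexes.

Membranes will be isolated without detergent and dissolved, unwashed, in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT for one hour at room temperature. Triton X-100 washing is excluded because it can enlarge anchored aggregates until they resist this buffer and are lost on clarification. As evidence for this is limited, we will verify extraction. After centrifugation (16,000 × g, 45 minutes, 20°C), equal proportions of supernatant and SDS/DTT-boiled pellet will be immunoblotted, with recovery reported as supernatant signal over total signal.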